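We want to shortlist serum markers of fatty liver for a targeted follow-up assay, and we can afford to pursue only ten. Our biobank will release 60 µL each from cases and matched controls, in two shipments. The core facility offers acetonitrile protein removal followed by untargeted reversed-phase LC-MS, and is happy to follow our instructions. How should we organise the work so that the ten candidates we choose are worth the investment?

Settle the extraction before the first shipment, because it shapes which features top your ranking. With acetonitrile alone, good candidates may look faint or erratic, possibly because they remain attached to proteins that are spun out.

Ask the core to adjust the serum itself to 1% (v/v) formic acid first. That means 6.7 µL of 10% stock per 60 µL, a 30-second vortex and a short, uniform wait on ice. Only then should they add about 270 µL of cold acetonitrile, mix, chill and centrifuge. Weaker acidification does not deliver the full benefit, and dosing the extract afterwards does not raise intensity.

The evidence is narrow, so have them prepare one pool at least five times with acid and five times without. Look for higher signal in both ion modes, lower variation especially in positive mode, and preservation of priority compounds. Check polar or acid-sensitive candidates separately.

Then fix one procedure for both shipments, including blanks and controls, since different extractions can produce largely different shortlists. Rank only features that are repeatable in the pooled controls.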